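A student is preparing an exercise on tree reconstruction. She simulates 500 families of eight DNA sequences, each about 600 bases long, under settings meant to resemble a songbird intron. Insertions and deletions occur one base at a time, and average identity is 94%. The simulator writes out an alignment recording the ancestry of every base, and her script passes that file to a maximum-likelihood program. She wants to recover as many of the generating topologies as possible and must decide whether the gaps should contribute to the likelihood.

Most people would first try a model that includes insertions and deletions, since shared gaps carry evidence of shared ancestry. Here that choice is correct.

It becomes doubtful when a program such as ClustalW has estimated the alignment. Such programs squeeze unrelated bases into common columns, which the indel model must then explain with events that never happened. Even at 94% identity, this can leave it slightly worse at recovering topology than treating gaps as missing data.

The student's columns, however, come directly from the simulator, so every base in a column really is homologous. Her single-base events also suit a model that treats columns independently, whereas long gaps would be counted several times over.

She should run the indel model on the files as they stand and report the fraction of inferred topologies that match the generating trees. She can expect more correct trees overall than she would get by ignoring gaps, although some families will still fail. No realignment test is needed for this question, and her handout should state that the alignments were known.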